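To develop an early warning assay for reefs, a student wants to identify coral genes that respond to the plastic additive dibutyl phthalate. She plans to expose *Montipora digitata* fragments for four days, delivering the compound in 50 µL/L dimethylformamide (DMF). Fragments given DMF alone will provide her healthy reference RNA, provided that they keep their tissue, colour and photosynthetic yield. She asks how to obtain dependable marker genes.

Remove DMF from the design before collecting any RNA.

**1. Why could her reference mislead?**

At this dose, fragments can eject digestive filaments yet pass her health checks, so the baseline might represent stressed coral.

**2. What replaces DMF?**

She should dilute saturated seawater. It is made by stirring excess compound in glass for 48 h at exposure temperature, waiting an hour, and taking the droplet-free middle 80%.

**3. What if DMF must stay?**

She should aim for 6 µL/L or less and score ejection against seawater controls by stereomicroscope, because the threshold is poorly known.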